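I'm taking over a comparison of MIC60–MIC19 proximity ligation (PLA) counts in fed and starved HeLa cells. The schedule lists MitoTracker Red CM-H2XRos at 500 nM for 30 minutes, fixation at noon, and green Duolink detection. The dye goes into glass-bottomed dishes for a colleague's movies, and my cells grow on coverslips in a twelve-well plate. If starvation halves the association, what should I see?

At first glance, this schedule has a stain preceding a count. A marker introduced for one purpose can interfere with a later measurement, and this MitoTracker loading can reduce PLA spot numbers, for unknown reasons.

Whatever the mechanism, though, the dye has to reach the cells being assayed. It goes only into the movie dishes. My coverslips never meet it, so it can neither lower their counts nor skew the comparison.

I expect fewer spots after starvation, roughly half as many if detection stays proportional and background is low. I'll proceed as written, with the ordinary primary-omission controls, z-stacks through whole cells and one threshold for both groups, then divide total spots by nuclei.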